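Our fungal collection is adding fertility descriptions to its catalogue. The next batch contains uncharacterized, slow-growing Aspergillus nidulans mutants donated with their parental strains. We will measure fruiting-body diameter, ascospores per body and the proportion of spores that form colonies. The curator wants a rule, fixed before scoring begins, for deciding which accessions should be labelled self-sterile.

No accession will be labelled from taped plates alone. Each will be grown taped, unsealed at ordinary depth, and unsealed on 40–45 mL of agar per 9 cm dish. Tighter closure is not always better: hmbB deletion strains make full-sized cleistothecia only in the third condition, although wild type fruits regardless. Whether these accessions behave similarly is unknown, so each will be classified under its own best condition. We will score perimeter bodies separately at two, four and six weeks, listing both yield and viability, since spores may accumulate while dying.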